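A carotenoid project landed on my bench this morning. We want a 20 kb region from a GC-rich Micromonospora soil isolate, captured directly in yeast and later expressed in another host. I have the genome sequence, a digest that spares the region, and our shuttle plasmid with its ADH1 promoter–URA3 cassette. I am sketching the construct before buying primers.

Ordinarily I would squeeze 50 bp hooks between promoter and URA3, but those can capture nothing, and that space takes only around 130 bp. Instead I will bracket the complete cassette with 1 kb boundary sequences, arranged as in the genome, and linearize at a short linker just ahead of URA3.

This keeps the counter-selection that stops empty plasmids from swamping me. Rejoined plasmids express URA3, so their hosts die on 5-fluoroorotic acid, while true recombinants lose it. The precedent is small, so I will PCR-check each candidate's ends and centre.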